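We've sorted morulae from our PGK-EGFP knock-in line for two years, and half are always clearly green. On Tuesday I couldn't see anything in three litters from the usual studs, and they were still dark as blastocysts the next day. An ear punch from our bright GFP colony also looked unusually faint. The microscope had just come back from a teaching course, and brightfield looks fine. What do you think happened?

The microscope's fluorescence path was almost certainly left altered after the course. Your ear punch was faint too, which points away from the embryos, and brightfield uses a separate lamp. Since some signal gets through, I'd check these in order:

- A neutral density filter may be in, the LED turned down, or an epifluorescence diaphragm closed. Restore full illumination and pull out any analyser.
- The cube may be wrong or partly seated. You want roughly 470 nm excitation and 525 nm emission, with blue light at the stage.
- The beam splitter or camera settings may have changed. Send all the light to the port you use, and restore the exposure, gain and usual objective.
- The light guide may be loose, or a mercury lamp misaligned or worn. Reseat the guide, and check the lamp's centring and hours.

Use a fresh bright ear punch as your test sample while adjusting. Looking at it on another microscope is the quickest confirmation, and you can sort there if yours needs servicing. Only if the punch is bright again and embryos stay dark would I regenotype the studs.

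Any embryos you still have are worth rescoring, as about half should be green. Once it works, photograph the settings and tape a copy to the microscope before the next course.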